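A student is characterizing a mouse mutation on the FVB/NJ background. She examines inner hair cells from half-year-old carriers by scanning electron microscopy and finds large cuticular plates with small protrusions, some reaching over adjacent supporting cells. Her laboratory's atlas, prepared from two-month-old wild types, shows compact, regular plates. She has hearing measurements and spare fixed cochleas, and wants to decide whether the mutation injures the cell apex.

Most people would begin by counting cells that differ from the atlas.

**1. Why would that mislead her?**

Wild-type FVB/NJ plates can become enlarged and knobbed by about four months and overhang their neighbors by six, despite good hearing. The atlas would make her count normal aging as injury.

**2. What should she compare instead?**

She chiefly needs half-year-old wild types of the same background, imaged at the same cochlear position and angle. They also test whether this change, known from one colony, occurs in hers. She should set separate area and knob criteria from them, then calculate affected cells divided by cells examined. Plates and bundles each get their own fraction, plotted against brainstem response amplitude loss at the corresponding frequency.

**3. What if both groups bulge?**

She should look inside, using transmission electron microscopy of radial sections. Normal plates remain uniformly dense, while diseased ones may be discontinuous or displaced sideways. Confocal images showing microtubules in central actin and spectrin gaps support remodeling, provided her older controls lack that pattern.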